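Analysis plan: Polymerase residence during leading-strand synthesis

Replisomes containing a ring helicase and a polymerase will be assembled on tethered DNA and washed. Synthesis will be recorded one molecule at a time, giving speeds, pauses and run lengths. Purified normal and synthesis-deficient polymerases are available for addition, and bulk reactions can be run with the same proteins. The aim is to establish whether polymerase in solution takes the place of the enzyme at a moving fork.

The primary comparison will be uninterrupted run length with deficient versus normal polymerase at equal concentrations, each referenced to buffer. Comparing deficient enzyme with buffer alone is insufficient, because it may stabilize the helicase and prolong runs without evicting anything.

A deficit relative to normal enzyme will suggest displacement, and an equal gain with both will suggest stabilization. Replacement after dissociation will be inferred if bulk products under saturating deficient enzyme grow normally, then plateau near the unchallenged single-molecule total length. Brief polymerase binding to DNA alone will not count as evidence of exchange.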